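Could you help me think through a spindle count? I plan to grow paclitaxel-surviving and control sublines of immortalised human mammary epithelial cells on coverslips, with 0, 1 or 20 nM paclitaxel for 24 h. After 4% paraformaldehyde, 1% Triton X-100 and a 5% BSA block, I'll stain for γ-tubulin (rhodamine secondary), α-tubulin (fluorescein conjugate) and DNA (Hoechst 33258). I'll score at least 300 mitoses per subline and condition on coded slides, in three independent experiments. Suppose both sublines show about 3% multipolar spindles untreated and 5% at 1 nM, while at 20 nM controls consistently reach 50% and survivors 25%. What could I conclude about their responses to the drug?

Processing could conceivably create apparent poles, but formaldehyde immobilises spindles within minutes, before Triton is added, whereas extra poles develop over tens of minutes. An artefact would also have to affect one drug-treated subline far more than the other to create a 25-point gap, which is implausible. Count poles where microtubules converge, since drug-induced poles may stain weakly for γ-tubulin.

Drug depletion is also unlikely to explain it. Roughly, 2 mL at 20 nM supplies 40 pmol, against perhaps 4 pmol of tubulin in 100,000 cells, so modest density differences should matter little.

Mitotic timing matters more for interpretation. Normal mitosis takes under an hour, while arrest can last many hours, so a snapshot overweights lingering cells. Survivors could form extra poles and then cluster them or exit sooner, which would still be a real difference in drug response.

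You could conclude that survivors are less susceptible to paclitaxel-induced multipolarity, showing half the control frequency at 20 nM after 24 h, with no baseline difference. The 1 nM dose has too little effect to distinguish them. The counts would not establish whether lower drug accumulation, altered microtubules or different mitotic handling is responsible, or whether this difference explains their survival.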